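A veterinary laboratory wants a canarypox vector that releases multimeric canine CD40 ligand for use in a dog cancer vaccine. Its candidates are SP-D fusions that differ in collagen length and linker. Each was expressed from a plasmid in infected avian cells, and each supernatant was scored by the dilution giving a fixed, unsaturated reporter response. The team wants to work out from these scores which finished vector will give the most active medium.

Simply taking the highest score would mistake plasmid yield for viral yield. Activity is approximately concentration, C, times activity per unit protein, S. For two designs, therefore:

A₁/A₂ ≈ (C₁/C₂) × (S₁/S₂).

Even if S stays constant, genomic insertion can change C. Collagen-containing fusions can lose enough expression in vaccinia to reverse the order, although canarypox remains untested. Since screening never measures the recombinant's C, construct both the leader and the best collagen-free candidate. Compare infections at matching multiplicity and harvest time, and select on reproducible activity per volume.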